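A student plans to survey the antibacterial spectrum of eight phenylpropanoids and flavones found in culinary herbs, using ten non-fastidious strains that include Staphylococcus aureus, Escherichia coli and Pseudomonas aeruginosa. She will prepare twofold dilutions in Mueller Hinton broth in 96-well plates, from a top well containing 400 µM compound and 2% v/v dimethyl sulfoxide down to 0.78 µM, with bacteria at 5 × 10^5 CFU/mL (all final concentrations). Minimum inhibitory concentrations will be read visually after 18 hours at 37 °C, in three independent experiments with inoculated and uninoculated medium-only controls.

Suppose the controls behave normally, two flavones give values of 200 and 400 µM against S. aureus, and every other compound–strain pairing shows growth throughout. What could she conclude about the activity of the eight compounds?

Broth microdilution finds the lowest concentration that prevents visible growth. The solvent is diluted alongside the compound, so the inhibitory wells contained 1% and 2% dimethyl sulfoxide. Could that explain the inhibition? S. aureus normally tolerates these levels, and here it grew in 2% solvent with each of the other six compounds, so the effect belongs to the flavones.

She can conclude that two flavones weakly inhibit S. aureus, with minimum inhibitory concentrations of 200 and 400 µM, and prevent growth of none of the other nine strains. The remaining six compounds prevented no growth in the range tested. All those negative pairings should be reported as greater than 400 µM.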